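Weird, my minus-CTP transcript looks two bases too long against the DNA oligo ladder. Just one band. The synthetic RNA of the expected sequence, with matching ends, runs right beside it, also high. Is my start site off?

Probably not. Your transcript runs with a synthetic RNA of the expected sequence and matching ends, and that is the comparison that counts. Together with the single band, it is just what you'd expect if the polymerase starts at the intended site and stalls where it first needs CTP.

The apparent extra length comes from the ladder. RNA generally runs more slowly than DNA of the same length on a denaturing gel, and for short molecules, base composition and terminal phosphates shift things further. An offset of about two bases is unremarkable. If you really had two extra nucleotides, your product should run above the synthetic RNA on a gel that resolves that difference.

I'd carry on with the experiment, using the synthetic RNA as your size marker and keeping that lane in any figure. If you later need to size other products, a partial alkaline hydrolysis ladder of end-labelled RNA is a better ruler, though its fragments carry 3' or cyclic phosphates and run slightly faster than the corresponding transcripts.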